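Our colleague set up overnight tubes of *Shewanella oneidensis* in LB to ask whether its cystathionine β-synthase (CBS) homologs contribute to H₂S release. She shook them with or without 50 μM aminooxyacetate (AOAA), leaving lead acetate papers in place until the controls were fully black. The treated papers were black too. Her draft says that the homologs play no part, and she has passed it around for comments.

Paper blackens as it captures the sulfide left over after cellular consumption, and once saturated it cannot register an increase. An increase is what she should expect. Her CBS homologs are sulfide-consuming cysteine synthases, and in this species both low-dose AOAA and cysK deletion boost release despite the rich medium. AOAA probably disables CysK through its pyridoxal phosphate cofactor, though direct evidence is lacking.

She should shorten exposure until controls are light brown, quantify by methylene blue per unit cell density, and include a cysK mutant and its complement. Matching rises from drug and deletion would indicate a sink.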